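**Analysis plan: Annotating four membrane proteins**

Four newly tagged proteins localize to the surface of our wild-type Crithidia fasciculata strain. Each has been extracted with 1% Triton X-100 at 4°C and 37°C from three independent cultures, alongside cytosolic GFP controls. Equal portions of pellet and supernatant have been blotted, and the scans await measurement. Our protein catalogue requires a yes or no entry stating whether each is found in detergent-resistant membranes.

The existing two temperatures are sufficient. They can mislead when the aim is to detect weakening by a mutation or treatment, since strong and weak associations may look identical at both extremes. Such comparisons call for an intermediate temperature. This catalogue asks only for classification in one background, which is what the conventional test provides.

We will first verify that cytosolic GFP is soluble throughout, repeating any extraction that suggests incomplete lysis or carryover. For every protein, culture and temperature, we will then subtract local background and divide the pellet band by the supernatant band.

A protein that is consistently mostly insoluble at 4°C and mostly soluble at 37°C will be entered as yes. One that is soluble under both conditions will be entered as no. One that remains in the pellet at 37°C will be left unclassified, because aggregation or cytoskeletal binding could be responsible. Inconsistent replicates will prompt a repeat.

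Entries will describe detergent resistance only, without ranking association strength or asserting raft residence in living cells.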